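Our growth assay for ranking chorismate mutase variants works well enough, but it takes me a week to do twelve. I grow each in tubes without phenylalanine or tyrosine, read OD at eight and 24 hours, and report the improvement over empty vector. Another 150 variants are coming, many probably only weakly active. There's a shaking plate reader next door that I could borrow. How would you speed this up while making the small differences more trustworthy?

Borrow the reader and rank variants by growth rate in 96-well plates. Two OD readings mix up lag, rate and yield, whereas full curves separate them. With about 50 variants plus controls per plate, three independent replicates take nine runs, or roughly three to four weeks.

- Grow starters from separate colonies in minimal medium with phenylalanine and tyrosine. Wash twice in unsupplemented medium, because carryover looks like weak activity.
- Inoculate 150 to 200 µL at an OD600 of about 0.01. Shake at your usual temperature and read every 10 to 15 minutes for 48 hours, extending to 72 for slow growers.
- Fill the outer wells with water to limit evaporation, and change the layout between replicates.
- Put blanks, wild type, empty vector and a known weak variant on every plate, ideally with a catalytically dead mutant too.
- Subtract the blank and fit log OD against time over a fixed exponential OD window. Report rates relative to wild type on the same plate, with intervals across replicates. Dividing by the near-zero growth of empty vector magnifies noise.

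Pilot this with twelve variants you have already ranked. Use that run to try a few inducer levels, if your promoter allows, since higher expression reveals weak variants and lower expression separates good ones. If the weak ones barely grow, try supplying phenylalanine alone at about 20 µg/mL to soften the selection, checking that empty vector stays negative.

If reader time is tight, first spot tenfold dilutions of everything on selective agar and run curves only on those that grow. Agar is also better for very slow variants, because you can incubate it for a week. Pooled competition with sequencing becomes worthwhile if hundreds more are coming.

Retransform the finalists and any that take off suddenly in just one replicate, and check growth with both amino acids to catch toxicity. Growth also reflects expression and folding, so settle important close calls with purified enzyme.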